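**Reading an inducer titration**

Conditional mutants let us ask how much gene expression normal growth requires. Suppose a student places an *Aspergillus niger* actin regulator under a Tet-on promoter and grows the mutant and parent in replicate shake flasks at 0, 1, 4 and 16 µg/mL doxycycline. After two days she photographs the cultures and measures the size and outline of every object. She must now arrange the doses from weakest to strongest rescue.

The convenient choice is morphology number, which for nearly elliptical pellets reduces to (S/AR)^1.5. Here AR is aspect ratio, and S is solidity, the fraction of the convex hull that the pellet occupies.

Consider, however, how a pellet recovers. Evenly stunted hyphae make a smooth surface. Partial induction can release long hyphae in scattered places, giving a larger, rounder body with an untidy fringe. An imaginary pellet moving from AR 1.40 and S 0.91 to AR 1.20 and S 0.78 scores 0.52 both times. Judged on solidity alone, it has worsened.

The student should therefore draw a dose curve for every measurement. She ranks doses by closeness to the corresponding parent in diameter, aspect ratio and the percentage of fungal area in pellets, treating flasks as replicates and stating where these disagree.

Before counting reduced solidity against a dose, she examines the fringe microscopically for healthy growth, breakage or outlining errors. This matters because the account above rests on visual inspection of very few strains. Measuring young hyphae on agar, for both length and length per branch, provides an independent check.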